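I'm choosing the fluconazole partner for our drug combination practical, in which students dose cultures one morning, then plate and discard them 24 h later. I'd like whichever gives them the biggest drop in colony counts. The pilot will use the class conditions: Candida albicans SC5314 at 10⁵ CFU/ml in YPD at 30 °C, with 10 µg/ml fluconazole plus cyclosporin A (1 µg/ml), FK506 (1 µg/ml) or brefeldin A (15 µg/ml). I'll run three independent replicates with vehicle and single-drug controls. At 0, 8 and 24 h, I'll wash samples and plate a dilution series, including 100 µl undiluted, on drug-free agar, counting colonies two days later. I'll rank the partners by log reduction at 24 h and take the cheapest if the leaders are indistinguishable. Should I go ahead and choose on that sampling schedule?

Fluconazole alone mostly holds back SC5314 without killing it, and each of your partners could turn that into a fall in viable counts. Cyclosporin A and FK506 both block calcineurin, which the cells need to survive the membrane stress, so those two may well finish close together. Brefeldin A acts on membrane traffic, and I wouldn't predict where it will rank.

The main question is whether 24 h is so long that the combinations all reach the same floor. Plating 100 µl undiluted detects about 10 CFU/ml, assuming you resuspend in the original volume, so you can see roughly four logs of killing. One partner might get there by 12 h and another only by 22 h, and your schedule could miss the difference. That would matter if you wanted the fastest killer. Your students will only plate at 24 h, though, so both would give them the same result, and taking the cheaper would be the right call. Likewise, if a combination kills early and then allows regrowth, the 24 h count marks it down just as the class plates would. Extra samples overnight wouldn't change your choice.

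Drug carried onto the agar could exaggerate killing, especially on the undiluted plates, but your wash deals with that, and two days of incubation should let stressed survivors form colonies. The single-drug controls will show whether a partner is killing by itself, and the time zero count separates a true drop from growth inhibition. Medium, temperature, inoculum and concentration could all alter the ranking, but you have matched them to the practical. Three independent replicates may not separate close rivals, although a difference that small is unlikely to show reliably in students' hands.

I'm confident this pilot measures what you need. Go ahead with the schedule, rank on the 24 h reduction, and take the cheapest if the leaders tie.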